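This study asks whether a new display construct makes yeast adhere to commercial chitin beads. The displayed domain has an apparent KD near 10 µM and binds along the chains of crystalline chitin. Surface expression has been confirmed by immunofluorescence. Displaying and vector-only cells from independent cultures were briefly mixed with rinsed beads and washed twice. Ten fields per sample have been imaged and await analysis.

**Rationale.** The domain binds along chains, so potential sites occur across the exposed chitin surface. Untreated beads can give false negatives when a lectin requires non-reducing ends and too few are reachable to hold a cell. Partial chitinase digestion is useful in that circumstance. This domain has no such requirement, and we will analyze the rinsed-bead images as collected.

**Scoring.** An observer unaware of strain identity will count attached and free cells. Cells touching only other cells will not count as bead-bound. We will pool fields within each sample and compute attached/(attached + free). This fraction describes the cells remaining after washing and will not be presented as recovery of the input.

**Comparison.** We will report the difference between displaying and vector-only yeast with a confidence interval, treating independent cultures as the replicates.

**Interpretation.** A clearly higher fraction for displaying cells will support adhesion through the construct. Similarly low fractions will be read as no detectable adhesion under these conditions, with no reason to invoke a scarcity of chain ends.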